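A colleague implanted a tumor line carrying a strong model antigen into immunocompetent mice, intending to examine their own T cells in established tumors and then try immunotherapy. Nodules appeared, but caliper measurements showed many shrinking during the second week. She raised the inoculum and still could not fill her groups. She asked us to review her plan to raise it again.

A larger inoculum still faces the early CD8 response that is probably clearing these grafts. She should instead inject 2.5–5 million cells subcutaneously and give 200 µg of depleting anti-CD8 intraperitoneally that day, without repeating it. This can allow tumors in every mouse.

She need not lose her readout. By about three weeks, CD8 cells return, infiltrate abundantly and express exhaustion markers, probably because the tumor keeps supplying antigen as the antibody fades. She should confirm depletion in blood within a few days and follow recovery weekly, using a staining antibody that the depleting one does not block.

Her immunotherapy experiment needs undepleted mice given identical treatment, with CD103 staining of tumor-specific CD8 cells in both groups. Briefly blocking the implantation response can prevent later cures by radiation plus anti-CTLA4, although starting that combination three weeks after anti-CD8 remains untested.

Support for this schedule comes from a single model, so she should first compare take, growth and infiltration against an isotype control.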